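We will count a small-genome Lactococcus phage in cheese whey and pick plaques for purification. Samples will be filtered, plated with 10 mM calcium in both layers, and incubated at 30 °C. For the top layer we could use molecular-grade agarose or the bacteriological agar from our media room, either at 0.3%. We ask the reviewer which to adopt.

Dairy phages often need calcium, but you supply it in both layers, so that concern is met. I would look instead at the assumption that equal percentages make equivalent gels. When something must spread through a matrix to be seen, a stronger matrix probably holds it back, leaving smaller signals and some that are never scored.

Here the phage must spread, and agarose makes the stronger gel. With a T5-like coliphage, expect it to halve plaque width and cost about a third of the count. For your phage this is only a suspicion, but it would make the whey look cleaner than it is.

Take the agar, since purity does not make agarose a better overlay. Start at 3 g per liter over a 1.5% base, and avoid the customary 0.5–0.75%, which can understate titer severalfold. Plate one dilution series in 0.2%, 0.3% and 0.5% agar, in duplicate, on three occasions, and adopt 0.3% if going softer adds no plaques.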